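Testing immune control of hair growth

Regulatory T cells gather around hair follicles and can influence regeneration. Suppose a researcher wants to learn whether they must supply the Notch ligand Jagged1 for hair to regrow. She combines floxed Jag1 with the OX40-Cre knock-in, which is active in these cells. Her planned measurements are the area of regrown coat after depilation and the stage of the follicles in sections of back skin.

The natural first experiment is to depilate mutants and littermates side by side. However, OX40-Cre also marks large parts of the healthy epidermis and the follicles themselves. Until shown otherwise, an intact mutant lacks Jag1 in both keratinocytes and T cells, and poor regrowth could originate in either.

The remedy is to keep Cre out of the host's skin. Irradiate Cre-negative, congenically marked mice and reconstitute them with Cre-positive marrow that is either flox/flox or wild type for Jag1. Rag-deficient recipients prevent surviving host regulatory cells from covering the defect. Confirm chimerism eight to twelve weeks later, and only then depilate. Add the reverse arrangement, with normal marrow in mutant and control hosts. A T cell requirement follows the donor, whereas a follicular requirement follows the host. Purified T cell transfer can exclude other marrow derivatives.

The recombined fraction of skin has not been quantified, so examine a Rosa26 reporter in sections and test Jag1 deletion in sorted keratinocytes. Intact animals may be adequate if those cells retain the gene.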